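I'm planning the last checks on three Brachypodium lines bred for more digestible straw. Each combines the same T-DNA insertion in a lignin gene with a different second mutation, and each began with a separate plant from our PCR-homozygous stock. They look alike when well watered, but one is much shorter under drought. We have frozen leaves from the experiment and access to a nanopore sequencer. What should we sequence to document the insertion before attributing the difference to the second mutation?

Most people would sequence one line and assume the others match. However, your founders could have differed by a large duplication beside the insertion, invisible to genotyping and in watered plants. Its likelihood is unknown, so sequence all three from those leaves.

Assemble the locus separately for each. Across several hundred kilobases of both flanks, divide windowed coverage by the genome median. Expect about 1 normally, rising to 1.5 or 2 for a heterozygous or homozygous duplication. If the lines differ, test whether height under drought segregates with that structure before crediting the second mutation.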